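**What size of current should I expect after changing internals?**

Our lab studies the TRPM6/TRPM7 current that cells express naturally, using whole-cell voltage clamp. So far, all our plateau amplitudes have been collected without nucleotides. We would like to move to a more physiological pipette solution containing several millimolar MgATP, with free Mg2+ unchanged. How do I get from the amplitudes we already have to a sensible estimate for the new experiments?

**Best answer**

Endogenous TRPM6 protects only partly against MgATP, roughly doubling the IC50 from 1.5 to 3.2 mM. Counting on the insensitivity reported for overexpressed heteromers can therefore inflate your estimate about threefold at 5 mM, even with free Mg2+ matched.

Multiply your existing amplitude by 1 / (1 + (c/3.2)^1.8), where c is MgATP in mM. You keep about 70% at 2 mM, half at 3 mM and 30% at 5 mM. Choose your concentration accordingly.

Those values rest on mouse trophoblast stem cells alone, so alternate old and new solutions in a pilot and refit if needed.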